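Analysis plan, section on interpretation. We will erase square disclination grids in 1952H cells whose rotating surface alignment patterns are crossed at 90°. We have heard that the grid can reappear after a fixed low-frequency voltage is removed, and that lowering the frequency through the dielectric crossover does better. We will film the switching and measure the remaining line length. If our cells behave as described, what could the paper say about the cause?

The paper can state plainly that direct drive can leave a partly restored grid and that the swept reset leaves fewer defects. It should describe the return as probably due to an energy barrier protecting the grid and to some structure surviving reorientation of the bulk.

Strong director fluctuations appear near the crossover, and we will write that they probably help break up the lines. Filming them would not establish that role, because the sweep also adds drive above crossover, a gradual change and possibly more time under field.

We will therefore reproduce the complete path before varying any part. At 20 °C, where the crossover is 1.74 kHz, we will sweep from 5 kHz to 1 kHz at 8 Vrms, hold and switch off, allowing tens of seconds for switching. We will repeatedly compare it with direct drive on the same rewritten grid, at equal voltage and total time. Remaining lines will be measured after relaxation at zero field, including without polarizers.

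We will credit any improvement to the swept procedure as a whole.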